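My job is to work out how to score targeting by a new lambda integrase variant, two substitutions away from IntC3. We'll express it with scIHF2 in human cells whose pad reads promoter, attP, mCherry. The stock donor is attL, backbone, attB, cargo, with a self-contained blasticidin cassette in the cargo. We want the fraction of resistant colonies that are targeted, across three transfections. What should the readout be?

Before choosing, I have to define "targeted", because this enzyme gets a choice of substrates. Mutant enzymes don't necessarily keep wild-type preferences, and counting one outcome out of several underestimates the total. If I counted only attP × attB junctions, a variant that worked well through attL would score near zero, and we'd shelve it.

IntC3 itself behaves that way on the small body of evidence available: given both sites, it mostly joins attP to attL and carries the backbone in. With no known mechanism, I can't tell whether two substitutions will change that. I'll suspect the same and measure it.

So I'll open the circle at attL for my first map: promoter, attP, backbone, attB, cargo, attL, mCherry. I'll also draw attB entry and backbone-free entry. Four PCRs cover them: promoter with backbone, promoter with cargo start, cargo end with mCherry, and backbone with mCherry. Every colony gets all four, with IntC3 transfections alongside as a reference. After subcloning and sequencing both junctions, I'll report each route separately and use their sum as the targeted fraction.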